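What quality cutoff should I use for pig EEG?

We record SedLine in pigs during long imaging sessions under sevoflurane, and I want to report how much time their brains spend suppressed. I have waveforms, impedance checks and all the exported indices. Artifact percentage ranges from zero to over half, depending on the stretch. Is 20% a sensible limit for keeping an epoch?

Best answer: Don't exclude on that column alone at any cutoff, because you could delete the very periods you want to count. In dogs, SedLine sometimes labels heavily suppressed EEG as artifact although nothing is moving.

Line up the waveform with suppression ratio and muscle activity, and sort the flagged stretches. A nearly flat trace with little muscle activity and acceptable impedance is probably suppression and should stay. Strong muscle activity points to movement, and poor impedance points to an electrode.

Review unflagged stretches too, since a heavily suppressed brain can score very little artifact. In dogs at peak suppression, average artifact can sit well above the awake level on sevoflurane but below it on isoflurane or propofol. Nobody knows why.

For each pig, calculate 100 × suppressed time / total time from the waveform and compare it with the monitor's ratio. Report results with and without exclusions, along with the minutes lost.

The canine evidence is slim and may not carry over to pigs. Next session, leave the electrodes alone and see whether the flags fade as continuous EEG returns.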